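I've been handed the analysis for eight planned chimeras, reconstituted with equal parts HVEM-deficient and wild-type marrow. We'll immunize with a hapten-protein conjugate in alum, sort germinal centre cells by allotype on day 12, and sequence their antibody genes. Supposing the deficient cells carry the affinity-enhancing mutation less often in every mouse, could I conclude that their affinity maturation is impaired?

Less often than what? My standard of normal would come from inside the system being perturbed. When a standard shifts, whatever is judged against it gets the credit or blame. I remember this from topoisomerase drugs: a resistant enzyme can reach half-maximal DNA breakage at an ordinary dose, because "half" refers to its own collapsed maximum.

My standard is the wild-type population, competing for the same T cell help. Beside HVEM-deficient cells, it can carry the mutation more often than usual, possibly because scarce help makes selection harsher. I would then overstate the defect, and agreement across eight mice would only repeat the bias.

I need about eight littermate:wild-type chimeras too, with the same reference marrow, allotypes, ratio, dose and immunization. Using mice as replicates, I'll compare mutation frequency in deficient versus littermate cells, and separately in the two sets of partners. One corrected gap wouldn't say who moved. Without those chimeras, I can write only "lower than in competing wild-type cells".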